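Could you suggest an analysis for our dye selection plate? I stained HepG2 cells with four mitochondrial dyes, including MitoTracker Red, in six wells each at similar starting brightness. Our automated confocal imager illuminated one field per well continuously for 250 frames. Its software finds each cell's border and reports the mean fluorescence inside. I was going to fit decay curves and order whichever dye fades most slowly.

Your software averages everything inside the cell border, so dye that has left the mitochondria still earns credit. Under sustained light, MitoTracker Red and similar dyes can relocate to the endoplasmic reticulum (ER) and keep glowing. Traces may even rise, and your slowest fader could be your worst leaker.

Add a mitochondrial segmentation to the pipeline, using light smoothing and an Otsu threshold recomputed per frame, identically for all dyes. Review overlays across each movie, and stop measuring once ER enters or faint mitochondria vanish.

Export unsmoothed means for mitochondria, the entire cell, and cytoplasm beyond slightly expanded mitochondrial outlines. Subtract cell-free background from each. Normalize the first two to frame one and plot them together for every well. Choose your dye by how long the mitochondrial trace stays above 0.8 and where it finishes.

Keep two further scores. Cytoplasmic divided by mitochondrial intensity flags leakage, which an ER marker can confirm. Time to 25% widening flags damage, if your objective resolves it. The segmentation and ratio are working suggestions, so rerun with somewhat higher and lower thresholds before ordering.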